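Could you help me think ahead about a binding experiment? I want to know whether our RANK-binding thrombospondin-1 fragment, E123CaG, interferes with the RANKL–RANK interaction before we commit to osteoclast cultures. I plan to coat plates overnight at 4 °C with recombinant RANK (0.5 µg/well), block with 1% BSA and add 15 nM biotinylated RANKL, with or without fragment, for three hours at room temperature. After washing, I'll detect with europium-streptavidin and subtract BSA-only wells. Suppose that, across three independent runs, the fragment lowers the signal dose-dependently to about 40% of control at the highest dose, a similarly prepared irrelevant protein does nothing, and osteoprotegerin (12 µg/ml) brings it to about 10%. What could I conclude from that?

The dose dependence across three runs points to a reproducible effect, and the inactive irrelevant protein argues against it coming from added protein or your preparation method. Osteoprotegerin shows that about 90% of the signal is blockable RANKL binding. Against that floor, a fall to 40% means the fragment removes roughly two thirds of the specific binding.

RANK on plastic cannot move and cluster as it does in a membrane, so could the inhibition be peculiar to the plate? For that, coating would have to create interference between two proteins that otherwise bind independently. But RANKL recognizes the receptor's folded extracellular domains, and your coated RANK evidently still presents that site. Mobility mainly affects avidity, so it could shift the dose needed, but it is unlikely to decide whether the fragment gets in the ligand's way.

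The remaining signal may simply mean that you haven't reached saturation, and these data wouldn't distinguish a shared binding site from steric or allosteric hindrance. You don't need either point settled to make your decision.

You could conclude that E123CaG specifically and dose-dependently inhibits RANKL binding to RANK in vitro, reducing the signal by about 60% at the highest dose tested. That is good reason to go ahead with the osteoclast cultures, using a dose range guided by your inhibition curve.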